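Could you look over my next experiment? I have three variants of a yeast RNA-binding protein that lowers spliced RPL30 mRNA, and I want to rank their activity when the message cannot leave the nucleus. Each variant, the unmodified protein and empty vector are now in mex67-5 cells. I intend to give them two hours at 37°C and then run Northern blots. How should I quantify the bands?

Change the strain first, to mex67-5 rrp6Δ. The nuclear exosome can destroy retained mRNA, depleting even your empty-vector control and making strong and weak variants look alike. Removing its Rrp6 nuclease can restore a signal to repress.

Include both single mutants and wild type. Grow selectively at 25°C to early log phase, take a baseline, and shift half to 37°C.

Pilot empty vector at 15, 30, 60 and 120 minutes. Roughly 2^(−t/h) of the old cytoplasmic message remains at time t, given half-life h. Choose the earliest point when it has largely cleared and the spliced band could still show a severalfold drop. Heat itself lowers ribosomal protein transcripts, so two hours may be too long.

Normalise each RNA form separately to SCR1. With S as normalised spliced signal, calculate 1 − S(variant)/S(empty vector) under matched conditions and compare with baseline.

The evidence is qualitative, and other labs' results are mixed. Before ranking, verify that deleting RRP6 raises blocked control levels, that the unmodified protein lowers them again, and that in situ hybridisation shows nuclear retention.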